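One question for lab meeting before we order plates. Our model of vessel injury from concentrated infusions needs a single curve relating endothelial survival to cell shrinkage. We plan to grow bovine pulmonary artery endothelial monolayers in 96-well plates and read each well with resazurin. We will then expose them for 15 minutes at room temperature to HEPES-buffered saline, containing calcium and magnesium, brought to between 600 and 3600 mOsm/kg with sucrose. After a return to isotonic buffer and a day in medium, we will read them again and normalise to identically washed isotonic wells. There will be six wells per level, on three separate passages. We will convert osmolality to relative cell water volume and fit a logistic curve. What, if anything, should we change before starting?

The exposure runs from about twice to twelve times isotonic, so ideal relative water volume falls from roughly one half to one twelfth. The upper levels will crowd together on the volume axis, which argues for spacing them by reciprocal osmolality. Fifteen minutes is ample for water to equilibrate, and little sucrose should enter in that time.

Reading each well beforehand handles uneven seeding, and the washed isotonic wells share the cooling, handling and earlier resazurin exposure. Calcium and magnesium should preserve attachment. A day of recovery allows transient metabolic depression to fade, and although regrowth could blur the curve, confluent monolayers should limit that. Three passages are reasonable, provided they count as the replicates.

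The treated wells also undergo abrupt re-expansion, which the controls escape. However, a vessel wall experiences that too when blood replaces an infusion, so it belongs in the injury being modelled.

The sucrose itself is harder to dismiss. The strongest solution is more than forty percent sugar by weight, so it is dense, viscous and slow to rinse away, and it changes the membrane's chemical surroundings. All of these effects rise in step with shrinkage. Because volume is calculated directly from osmolality, an excellent logistic fit could not show that volume determines survival. Concentrated saline would initially shrink cells equally, but it could also load them with sodium and chloride, causing overswelling on return. Results are mixed across labs on whether sucrose and salt injure cells differently at matched osmolality. The model's single curve assumes such differences are unimportant, and one solute cannot test that.

I would keep the protocol and make one addition, a sodium chloride series at matched osmolalities on the same plates. If the curves agree within passage variation, pool them, and if they separate, the model needs a solute term. I am confident that the original design would give a usable sucrose curve, but doubtful enough about its transfer to other infusions to order the extra plates.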